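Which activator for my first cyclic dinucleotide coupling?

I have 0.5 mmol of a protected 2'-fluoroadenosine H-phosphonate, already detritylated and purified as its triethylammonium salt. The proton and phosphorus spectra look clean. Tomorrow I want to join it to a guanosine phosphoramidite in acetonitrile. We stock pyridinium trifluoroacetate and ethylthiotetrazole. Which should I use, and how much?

Best answer: Probably neither. Such salts can barely dissolve in acetonitrile, which neither activator fixes. Keep the acid and pyridine treatment even without a trityl group.

Dissolve yours in 6 mL dichloromethane, add 10 equivalents of water and 6 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. Add 18 equivalents of pyridine, evaporate, and co-evaporate three times with dry acetonitrile. Don't wash or purify, since leftover pyridinium dichloroacetate probably activates the coupling.

The evidence covers one substrate, so confirm dissolution in dry acetonitrile at 0.4 M before adding 1.3 equivalents of amidite.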